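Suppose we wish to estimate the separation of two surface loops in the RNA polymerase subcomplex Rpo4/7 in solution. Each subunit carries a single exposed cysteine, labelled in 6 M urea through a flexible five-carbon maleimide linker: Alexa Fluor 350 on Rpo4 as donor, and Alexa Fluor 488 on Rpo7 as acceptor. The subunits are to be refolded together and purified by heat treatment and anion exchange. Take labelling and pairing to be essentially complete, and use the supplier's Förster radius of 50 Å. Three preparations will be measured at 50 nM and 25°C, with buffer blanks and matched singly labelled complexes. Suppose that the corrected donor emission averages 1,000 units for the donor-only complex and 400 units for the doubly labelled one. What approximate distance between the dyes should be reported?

The donor retains 40% of its emission, so the transfer efficiency is E = 1 − 400/1,000 = 0.60. The Förster relation then gives r = 50 Å × (0.40/0.60)^(1/6), or about 47 Å.

The assumption that could upset this is dye orientation. The supplier's radius uses κ² = 2/3, which applies when both dyes rotate freely during the donor's excited lifetime. If both were locked against the protein at an unfavourable angle, the calculated distance could be badly wrong. Here, however, they are water-soluble dyes on flexible linkers at exposed loops, so they should sample a wide range of orientations. Distance also depends only on the sixth root of κ². Even a 30% departure from the assumed value would move the result by just 2–3 Å.

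The simple calculation therefore holds. Report a separation of approximately 47 Å between the dyes, with a rough uncertainty of a few ångströms.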